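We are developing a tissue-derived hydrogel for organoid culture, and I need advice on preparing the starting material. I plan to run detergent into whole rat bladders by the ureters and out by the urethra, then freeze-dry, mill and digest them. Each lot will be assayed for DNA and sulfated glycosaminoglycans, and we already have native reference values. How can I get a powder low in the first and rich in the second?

Since you will mill the tissue anyway, keeping it whole gains you nothing. Slice off the apex before perfusion and let the liquid escape there without backpressure, reopening the cut if any collects inside.

Your proposed route inflates the bladder. Expect that to sacrifice most of the glycosaminoglycan and much of the collagen while leaving two or three times the DNA. Longer SDS treatment in a filled organ mainly strips more matrix.

This advice rests on limited work with unmilled scaffolds, so assay a small lot against your references, per dry weight, before scaling up.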